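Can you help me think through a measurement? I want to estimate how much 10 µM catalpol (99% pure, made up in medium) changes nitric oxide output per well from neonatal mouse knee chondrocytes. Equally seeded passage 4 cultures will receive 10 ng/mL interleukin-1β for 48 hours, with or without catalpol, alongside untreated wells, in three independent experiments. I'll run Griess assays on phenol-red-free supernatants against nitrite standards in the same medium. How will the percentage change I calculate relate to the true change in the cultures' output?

The Griess reaction measures nitrite, a stable product that accumulates as nitric oxide oxidises in medium. It misses nitrate, but nitrite's share should be similar across your wells and cancel in a ratio, while matched standards account for the medium.

If catalpol killed cells, nitrite could fall, but toxicity is unlikely at 10 µM, and that would still be a real fall in output per well. Viability bears on the explanation for the change, without biasing its measurement.

Your percentage change relative to interleukin-1β alone should therefore closely match the true change in cumulative 48-hour output, within experimental scatter. Subtract the untreated value from both groups first if you want only the induced portion.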